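If a protein is exactly where it belongs, is all well? Alter two residues to stop an adhesion protein being cut, and it can remain plentiful and properly placed, while the mice resemble those without it. Perhaps its structure suffers, or perhaps the cutting was needed. A correct address leaves later failures invisible.

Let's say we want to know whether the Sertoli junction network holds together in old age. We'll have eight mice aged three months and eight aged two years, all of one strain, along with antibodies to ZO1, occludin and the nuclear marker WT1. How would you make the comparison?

Your antibodies readily supply an address too. But holding together, like keeping that mouse healthy, asks more of a protein. If you settle for location, you may declare a deteriorated network youthful. In the testis, the reason is that cross-sections show the junctional mesh from its side. ZO1 and occludin can overlap basally even when it's badly fragmented, so sections cannot vouch for its organization.

Mount the tubules whole, stained for ZO1 and WT1, and look down on their surface. Collect confocal stacks, stopping before the far wall can contribute signal that fills the gaps. Process both ages together, and require connected lines in the young mice. Then compare unbroken Sertoli outlines in several regions per animal, because these junctions remodel with tubule stage.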